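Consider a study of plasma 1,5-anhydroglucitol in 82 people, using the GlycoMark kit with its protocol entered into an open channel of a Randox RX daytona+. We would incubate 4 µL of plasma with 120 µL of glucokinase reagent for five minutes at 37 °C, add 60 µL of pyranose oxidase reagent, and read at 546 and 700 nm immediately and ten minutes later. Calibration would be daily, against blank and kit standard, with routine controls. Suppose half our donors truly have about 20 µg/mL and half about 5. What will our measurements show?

Pyranose oxidase also oxidises glucose, which is far more plentiful in plasma than our analyte. At roughly 900 µg/mL, normal glucose exceeds 1,5-anhydroglucitol about 45-fold in our higher group and 180-fold in our lower group, where some donors may also be hyperglycaemic. If much of it reached the second step, we would overestimate the low values and blur the difference.

The first incubation is designed to prevent this. Glucokinase converts glucose to glucose-6-phosphate, which the oxidase does not attack, and an ATP-regenerating system drives that conversion essentially to completion. We dilute the plasma about 30-fold into this reagent and allow five minutes at 37 °C, conditions under which the kit handles glucose well into the diabetic range. Using an open channel leaves that chemistry unchanged.

The colour that develops afterwards therefore reflects peroxide made from 1,5-anhydroglucitol. Taking the change between our two readings removes the plasma's own colour, the 700 nm reading helps correct for turbidity, and our daily standard passes through the same volumes and timings as the samples. Both concentrations lie comfortably within the kit's working range.

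We should see two clearly separated groups of 41 donors, one near 20 µg/mL and one near 5 µg/mL, with analytical scatter of roughly a few percent. Our measurements will reproduce the true fourfold difference.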